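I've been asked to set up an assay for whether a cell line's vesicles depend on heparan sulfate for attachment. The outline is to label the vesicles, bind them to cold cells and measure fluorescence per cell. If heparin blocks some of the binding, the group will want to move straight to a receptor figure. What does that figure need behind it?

It needs a digestion experiment that can register either outcome. In uninfected Hs27 fibroblasts, stripping heparan sulfate from the cells or from their own vesicles boosts attachment at 4°C about 2- to 2.5-fold, despite the preparations binding heparin and being partly blocked by it. So competition won't tell me which way my signal will move.

I'll pair heparinase-treated cells with mock-treated ones, stain to verify removal, and bind equal vesicle doses at 4°C. After washing and fixing, I'll image every repeat at the same gain, keeping the brightest sample below saturation and allowing for a several-fold increase as well as a loss.

Is this sure to work? I can rely on unsaturated settings to keep a rise from being clipped. I can't count on getting a rise, since it isn't established beyond Hs27 and results differ from lab to lab, with heparan sulfate aiding attachment in some systems. That is why I need our own comparison. I'll book the paired run first and draft the figure afterward.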